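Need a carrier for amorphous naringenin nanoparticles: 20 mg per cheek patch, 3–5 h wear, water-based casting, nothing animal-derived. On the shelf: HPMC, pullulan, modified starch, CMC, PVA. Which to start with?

Start with modified starch, ideally hydroxypropyl, otherwise pregelatinised. Your dose means about 5 mg/cm² or more, where amorphous nanoparticles can dissolve faster than drug escapes a persistent HPMC gel and precipitate inside. Adding drug can then reduce the mass released, so favour a matrix that disintegrates sooner. Naringenin may be more forgiving, so cast an HPMC version alongside.

For a first batch, aim for about 100 mg dry weight in a 3 to 4 cm² patch: 20 mg naringenin, 50 mg starch or HPMC, 15 mg sodium CMC for adhesion and 15 mg vegetable glycerol. Count any nanoparticle stabiliser towards that total. For HPMC, try E15, since K4M prolongs the gel. Disperse the polymer in hot water, gelatinising the starch if needed, cool, add the CMC and glycerol, and hydrate overnight, aiming for 8 to 10% final solids. Fold in the nanoparticles last, degas briefly and cast straight away, because time in water encourages crystallisation. Dry at about 40 °C with airflow, using two thinner coats if necessary.

PVA is the next choice if the patch is brittle, replacing about a quarter of the main polymer. Fully hydrolysed PVA also makes a slowly dissolving, water-cast backing that reduces loss into saliva, though ethylcellulose is a better barrier if you can cast it separately from ethanol. Pullulan dissolves too quickly for this wear time.

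First compare disintegration and release in simulated saliva at the full 20 mg, with a low-load control, in both milligrams and percent. If release collapses at full load, change the matrix or enlarge the patch before adjusting plasticiser or additives.

Then make three small batches with 10, 15 and 20 mg CMC per patch, adjusting the main polymer to match, and compare residence and release on wet mucosa at 37 °C. Check content uniformity, check crystallinity by XRPD against a placebo after drying and after a few weeks in sealed foil, and confirm that the particles redisperse. If crystals appear in the dry patch, cut the glycerol and shorten drying first, then lower the loading with a larger patch. Measure the drug left after five hours and its crystallinity too, as 20 mg is a lot of naringenin to dissolve in so little saliva.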